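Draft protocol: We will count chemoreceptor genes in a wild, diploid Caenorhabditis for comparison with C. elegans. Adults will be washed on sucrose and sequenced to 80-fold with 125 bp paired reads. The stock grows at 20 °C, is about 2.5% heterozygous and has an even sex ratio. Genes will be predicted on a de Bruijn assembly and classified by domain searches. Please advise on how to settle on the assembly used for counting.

Comments: The count depends on telling alternative versions of one item from separate, similar items. Any method that judges by resemblance can err both ways, splitting what belongs together and fusing what doesn't. Here alleles probably get split into extra receptors, while recent paralogs may be merged. Either would pass for evolution of the family.

A minor change of settings can shatter such an assembly, inflating it by around half with redundant fragments even as real sequence disappears. A correct total is no guarantee either, since local gains and losses can cancel. Please add these steps.

1. Estimate haploid size and heterozygosity from the raw k-mer spectrum.
2. Assemble with several settings, including adjacent values.
3. Map the reads to each assembly, remove duplicates, and calculate depth and SNPs per base. Choose a contiguous one that agrees with the estimates.
4. Compare receptor regions across assemblies, matching at 98% identity, or about 80% when seeking merged paralogs.
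5. Flag longer regions with reduced depth and heterozygosity as likely expansions, and the reverse as likely collapses, before counting.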